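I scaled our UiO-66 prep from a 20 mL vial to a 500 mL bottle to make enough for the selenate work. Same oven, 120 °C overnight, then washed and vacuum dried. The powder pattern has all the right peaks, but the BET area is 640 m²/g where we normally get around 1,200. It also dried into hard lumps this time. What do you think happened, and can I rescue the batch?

My best bet is that DMF and unreacted terephthalic acid are still in the pores. Washing rarely scales up with the batch, and a thick cake dried while wet with DMF tends to set hard. That is usually recoverable.

Gently grind the lumps and try a gram first. Stir it in 50 to 100 mL of DMF at 70 to 80 °C for several hours, three times, then exchange with methanol four or five times over two days. Dry it in a thin layer and degas under vacuum at 120 to 150 °C overnight before repeating the BET. If the area recovers, treat the rest.

For a quick diagnosis, compare its IR spectrum with a good batch. Extra absorption near 1660 cm⁻¹ suggests DMF, and around 1680 to 1700 cm⁻¹ suggests free linker.

If the spectrum cleans up but the area stays low, suspect amorphous material from slower heating in the bottle, which XRD easily misses. An unusually high zirconia residue by TGA in air, on a dry basis, would support that. Washing won't fix it, so remake it in parallel vials and pool them, or preheat the solution and allow 24 hours at temperature, keeping water and modulator ratios unchanged.

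Blend the final material before the selenate work, since uptake depends on defect content, which varies between batches.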